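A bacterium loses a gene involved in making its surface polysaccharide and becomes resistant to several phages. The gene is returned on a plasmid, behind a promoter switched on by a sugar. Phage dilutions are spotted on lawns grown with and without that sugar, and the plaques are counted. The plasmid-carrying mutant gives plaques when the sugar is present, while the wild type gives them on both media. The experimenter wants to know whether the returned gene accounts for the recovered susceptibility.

Start from what produces a plaque. The phage needs enough receptor, and receptor supply depends on both the cell's enzymes and its nutrients. Adding inducer changes both, so the difference between induced and uninduced lawns combines a gene effect with a sugar effect. The wild type already has enough receptor and cannot separate them.

Nor can we assume the sugar effect is zero. Rescue can occur with no known metabolic route, and an amount of receptor too small to register in a bulk assay may support plaques. We must measure it in cells lacking the gene, which leads to these steps.

1. Plate the wild type, the empty-vector mutant and the complemented mutant together, each with and without inducer. Titer every phage, since phages sharing a polymer can respond differently.
2. Calculate efficiency of plating as the titer on the test strain divided by the wild-type titer on the same medium.
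3. Call the induced empty-vector value V and the induced complemented value C. Both strains received the sugar, so C/V is the gain due to the gene. If V is undetectable, use the detection limit to get a lower bound.
4. Read V first. If that strain stays resistant and C is high, credit the gene. If V rises partway, credit only the further gain. If V equals C and both are sensitive, the test is uninformative, so use a native promoter or non-sugar inducer.
5. Examine the uninduced pair. Promoters leak, and rescue here supports complementation provided the empty vector gives none.
6. Test the plain mutant on galactose and other sugars for medium dependence. Give any repressing glucose to the controls too, because it can alter infection.

Evidence for sugar rescue comes from qualitative assays in one strain background, so V must be measured for your own mutant. Until then, report that an inducer effect has not been excluded.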